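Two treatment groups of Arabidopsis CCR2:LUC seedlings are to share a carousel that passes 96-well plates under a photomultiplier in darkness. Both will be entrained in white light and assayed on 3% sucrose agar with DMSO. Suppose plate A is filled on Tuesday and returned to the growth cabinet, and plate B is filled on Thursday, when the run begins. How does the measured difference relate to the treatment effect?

Each extra light/dark cycle in wells, up to three, weakens the subsequent rhythm and delays it roughly an hour. Therefore:

Measured lag ≈ treatment lag + 1 h × difference in cycles.

Plate A thus inherits about two spurious hours.

Weaker rhythms also fail fitting more often. Scoring failures as relative amplitude error 1 gives:

Overall mean = (1 − f)m + f,

where f is the fraction failing and m the fitted-only mean. Since m alone overstates robustness, report all three.

To remove the added weakening and delay, fill both plates with six-day-old seedlings on Thursday afternoon and record from that dusk.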